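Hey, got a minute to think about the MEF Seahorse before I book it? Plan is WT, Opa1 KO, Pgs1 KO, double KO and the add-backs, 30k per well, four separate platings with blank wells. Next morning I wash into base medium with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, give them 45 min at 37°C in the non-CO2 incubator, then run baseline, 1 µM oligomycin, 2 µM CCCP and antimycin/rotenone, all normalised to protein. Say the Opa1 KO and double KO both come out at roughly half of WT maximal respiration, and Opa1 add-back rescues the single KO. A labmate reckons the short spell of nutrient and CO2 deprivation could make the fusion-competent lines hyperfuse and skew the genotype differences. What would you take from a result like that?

The hyperfusion idea has a real basis, since starvation can restrain Drp1 and elongate mitochondria within an hour or so, and cells without Opa1 couldn't follow suit. But your cells have plenty of glucose, glutamine and pyruvate. They do lose serum and any amino acids missing from the base medium, which might cause some elongation, while the CO2-free step is routine degassing in medium made for that purpose. To create your result, that mild, brief change would have to roughly double WT respiratory capacity. Elongation is very unlikely to do that, especially under CCCP, which itself triggers Opa1 cleavage and fragmentation.

I'd give slightly more thought to the single CCCP dose. Its optimum can differ between lines, and overshooting suppresses respiration, so 2 µM could exaggerate the deficit in a fragile knockout. It would have to miss the peak badly to explain a twofold gap, though, and a substantial defect is just what you'd expect from Opa1 loss, which disrupts cristae and often depletes mtDNA. A quick titration on the first plate would firm up the size of the effect.

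I'd take the result at face value: losing Opa1 roughly halves maximal respiration per unit protein, and the add-back ties that to Opa1 rather than a clonal quirk or off-target edit. Removing Pgs1 as well gives no appreciable respiratory rescue, even if it turns out to improve mitochondrial shape. Your Pgs1 single KO and the double KO add-backs will help explain why, since reduced cardiolipin synthesis could impose its own limit on respiration. I'd book it with the medium and equilibration as planned.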